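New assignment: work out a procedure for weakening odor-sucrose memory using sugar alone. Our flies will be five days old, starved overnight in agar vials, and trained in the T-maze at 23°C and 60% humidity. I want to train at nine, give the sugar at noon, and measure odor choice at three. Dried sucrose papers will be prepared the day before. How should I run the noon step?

The brief specifies a stimulus and a time but leaves the location open. It is tempting to fill such a gap with whatever equipment is handy. However, the circumstances of an encounter can determine whether it alters a memory, so I should regard location as part of the treatment.

My instinct would be to repeat the training step in the maze with the odors off. That produces no detectable loss, and I would wrongly decide that our flies' memory withstands extra sugar. Housing vials do support the loss. I couldn't have deduced this, and the explanation is unknown. Even flies trained in vials respond to sugar in vials, so "somewhere different from training" is the wrong rule.

At noon, then, I'll tip the flies into 25 ml vials with 3 ml of 1% agar, matching their housing and lined with the sucrose papers. Controls go into plain-lined vials in parallel. I'll add no odor, because a new smell alongside the sugar keeps the memory intact. After five minutes, everyone returns to sugar-free agar until three. If controls remember and the sugar group does equally well, my first checks will be the container and stray odors.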